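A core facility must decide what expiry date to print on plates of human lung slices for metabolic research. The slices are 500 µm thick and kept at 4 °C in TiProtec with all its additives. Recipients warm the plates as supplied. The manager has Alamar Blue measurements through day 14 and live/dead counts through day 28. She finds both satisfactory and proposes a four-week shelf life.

**1. Do her records justify that date?**

They do not, because neither measures metabolism at expiry. The iron chelators among the additives have little metabolic cost at day 14, yet can leave slices about half as active as chelator-free ones a week later, and a fifth as active by day 28. Live/dead counts look similar either way because membranes remain intact.

**2. What should change for plates held three to four weeks?**

She should exclude both chelators, deferoxamine and LK 614. Recipients should still expect only about half of fresh activity, so use within two weeks remains preferable. Fibrotic responsiveness is unverified beyond that point.

**3. How should she establish the date?**

Because the evidence covers few donors, she should randomize punches from each slice between both formulations and store them until the proposed expiry. After three hours at 37 °C in their storage solution, triplicates get a two-hour Alamar Blue assay. She then calculates 100 × (stored − blank) / (donor baseline − blank) and approves only a formulation and date that meet recipients' needs.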